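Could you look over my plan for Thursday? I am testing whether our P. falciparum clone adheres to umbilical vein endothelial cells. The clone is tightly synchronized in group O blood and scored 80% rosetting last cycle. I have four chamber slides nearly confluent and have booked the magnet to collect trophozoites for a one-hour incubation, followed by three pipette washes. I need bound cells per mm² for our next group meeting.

With 80% rosetting, your trophozoites are probably masked by red cells, and purification would make them aggregate with each other. Cancel the magnet. Load unpurified rings at 5% parasitemia and 1% hematocrit in endothelial medium containing no heparin, then coculture overnight so that contact precedes rosetting. Pipetting could tear off these weakly held cells. Instead, remove the chambers and prop each slide inverted in warm, bicarbonate-free RPMI for 30 minutes before fixing. Success varies among groups, so verify the benefit against trophozoite wells given the same gravity wash.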